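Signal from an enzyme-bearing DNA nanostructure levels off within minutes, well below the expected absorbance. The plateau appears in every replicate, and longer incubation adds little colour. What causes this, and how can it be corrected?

Assuming this is a peroxidase, the likeliest cause is peroxide running out or inactivating the enzyme. Split a plateaued reaction and add one fresh component to each portion.

1. If peroxide restores colour formation, it was limiting. Use a fresh dilution, or check glucose and oxygen if an oxidase supplies it.
2. If only enzyme does, the original was inactivated. Lower peroxide to about 0.1 to 0.5 mM, add it last and exclude azide.
3. If chromogen does, increase it, for example to 1 to 2 mM ABTS.

If nothing helps, dilute the sample to check for reader saturation, and look for precipitate, since oxidised TMB can associate with DNA. Remove any leftover DTT or TCEP, which bleach the product. Run free enzyme alongside, and compare initial rates rather than endpoints.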